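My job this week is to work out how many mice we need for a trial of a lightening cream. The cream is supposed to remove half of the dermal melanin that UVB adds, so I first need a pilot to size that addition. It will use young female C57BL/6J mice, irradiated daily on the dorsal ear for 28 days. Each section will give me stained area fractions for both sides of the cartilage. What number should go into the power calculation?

Everything downstream depends on what I call the UVB increment. Dorsal minus ventral is tempting, but repeated dorsal UVB in these mice pushes ventral dermal melanin below its unirradiated level as the dorsal value climbs. That gap is larger than the real increment. If I powered the trial to detect half of it, I would be planning around too large an effect and would order too few animals.

So the pilot needs a matched group that gets the same depilation and anaesthesia without UVB. I'll stain both groups together and score the dermis and epidermis of each face separately. Then I'll compare dorsal with dorsal, ventral with ventral, and the two-face totals between groups. Any statement about the whole dermis gaining pigment has to rest on that total.

Could I skip those mice and apply a correction? I have no figure for the size of the fall, so I'd be making one up. The power calculation gets half of the irradiated-minus-control difference in dorsal dermis, together with the between-mouse variation from the pilot.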